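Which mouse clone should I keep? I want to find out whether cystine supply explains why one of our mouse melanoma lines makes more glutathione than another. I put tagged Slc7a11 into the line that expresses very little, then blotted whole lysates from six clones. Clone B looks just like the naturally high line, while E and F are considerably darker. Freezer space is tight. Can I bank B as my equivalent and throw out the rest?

Best answer: Hold on to E and F, because B will probably import less cystine than your reference. Introduced SLC7A11 tends to deliver less transport for a given band than the native protein does. The suspected reason is that it must compete with other transporters for SLC3A2, its escort to the surface. Your lysate includes any copies stranded inside.

Let a transport assay choose the clone:

1. Plate the clones, parent and reference together, without stress treatments.
2. Measure [14C]cystine uptake while accumulation is still linear, with erastin wells to confirm specificity.
3. Subtract background, divide by cell number, and express each value relative to the parent.
4. Bank the clone closest to the reference, however dark its band. If all fall short, make stronger expressers.

Only then compare glutathione. Otherwise, you could dismiss cystine supply as the explanation without ever having matched it.

The evidence comes from a few lines with C-terminally tagged protein, so check your mouse cells by plotting uptake per microgram of total protein against normalised band intensity.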